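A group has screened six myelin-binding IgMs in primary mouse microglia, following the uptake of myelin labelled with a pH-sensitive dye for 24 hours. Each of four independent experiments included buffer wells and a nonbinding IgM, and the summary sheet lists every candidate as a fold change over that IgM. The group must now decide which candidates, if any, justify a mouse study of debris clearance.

Before committing animals, recalculate the screen against buffer. A nonbinding IgM can itself depress myelin uptake, inflating every fold change on the sheet. If it halved uptake, a useless candidate would appear to double it. A shared denominator preserves the ranking, but even the leader might stimulate nothing.

Within each experiment, take the background-subtracted area under the curve for each candidate (T), the nonbinding control (C) and the buffer vehicle (V). Form T/V, C/V and T/C. Calculate 95% confidence intervals from the four log ratios, then back-transform.

Shortlist a candidate only if its T/V interval lies wholly above 1. Call that increase specific only if its T/C interval does too. A candidate that passes on T/C alone remains unproven, and C/V shows whether a depressed control explains its apparent promise. Put all three ratios on the decision sheet, and accept that none of the six may qualify.

Evidence for suppression comes from one laboratory and one control product, so apply no standard correction. If C/V departs from 1, try another nonbinding IgM before choosing the control for the mice.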